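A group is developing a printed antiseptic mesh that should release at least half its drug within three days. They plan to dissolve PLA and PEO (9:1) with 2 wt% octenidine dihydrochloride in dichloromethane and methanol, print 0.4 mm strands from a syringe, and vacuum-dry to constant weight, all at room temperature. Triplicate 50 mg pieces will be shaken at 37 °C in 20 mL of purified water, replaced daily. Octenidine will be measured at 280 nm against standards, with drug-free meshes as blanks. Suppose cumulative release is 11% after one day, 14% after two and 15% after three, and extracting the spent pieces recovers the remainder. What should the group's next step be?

Each 50 mg piece holds about 1 mg of octenidine, so the first day released roughly 110 micrograms, the second 30 and the third 10. That is a small burst followed by near arrest. Extraction recovers the remainder, so the drug was loaded and has not degraded or been lost on the vessels.

Could 20 mL be too little water? The first bath reached only about 5.5 micrograms per mL, far below this salt's solubility in purified water, and fresh baths drew out progressively less. More volume should change little. The last reading is small enough to be noisy, but even doubling it leaves the target far away. Waiting longer cannot meet a three-day requirement.

So the limit probably lies within the strand. PLA at 37 °C is glassy and barely degrades in three days, and a bulky cation will scarcely move through it. Release should depend on water-filled paths left as PEO swells and dissolves. At one part in ten, PEO is probably mixed into the PLA or confined to isolated pockets, leaving only the outer layer accessible.

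Emptying 15% of a strand of 200 micrometre radius corresponds to a shell about 16 micrometres deep. Halving the diameter would then give only about 30%, and reaching half would need strands near 0.1 mm, which is awkward from a syringe. More drug might open channels, but only at loadings that change the dose and the toxicity risk.

The PEO fraction has more room to move. Release should stay low until its domains connect, then rise steeply, while too much would let the mesh disintegrate. A small increase could therefore look like another failure.

The group should reprint at about 7:3 PLA to PEO, keeping drug loading and strand size fixed, and repeat the same release test beside the original formulation, checking that the wet mesh still holds together on day three. I am fairly confident that trapped drug explains the plateau, but only moderately confident that this particular ratio will pass 50%.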